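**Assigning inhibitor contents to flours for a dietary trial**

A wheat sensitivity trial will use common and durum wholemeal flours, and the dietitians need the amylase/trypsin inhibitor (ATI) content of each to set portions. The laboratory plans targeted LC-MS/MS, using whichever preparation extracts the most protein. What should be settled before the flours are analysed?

**Problem:** Choosing by protein yield can understate the ATI dose. Hot propanol/Tris/DTT extracts abundant protein, yet in some wheat wholemeals that workflow, with acetone precipitation, gives lower ATI totals than mild ammonium bicarbonate. The inhibitors 0.19, 0.53 and WASI read markedly lower, CM1 and CM3 also drop, and only WCI reads much higher. The gap does not appear in every flour or every laboratory, so test it on your own material.

**Procedure:**

1. Weigh six 50 mg portions of a representative trial flour.
2. Extract three of them twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8), for 30 minutes at 22°C. Centrifuge for 25 minutes at 3,550 × g. Pool each portion's supernatants and vacuum-dry them.
3. Extract the other three twice with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl (pH 8.8) with 1% DTT, for 30 minutes at 60°C. Centrifuge for 25 minutes at 3,750 × g. Make each portion's pooled supernatants up to 2 mL.
4. Precipitate 1.5 mL of each propanol extract with 6 mL of ice-cold acetone overnight at −20°C, and collect the pellet.
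5. Reduce, alkylate and digest all six preparations alike, and quantify them against labelled peptide standards.
6. Divide the bicarbonate amounts by 0.050 g of flour. Divide the propanol amounts by 0.0375 g, because only three-quarters of that extract went forward.
7. Compare the totals and each inhibitor of interest, especially 0.19, 0.53, WASI and WCI.

**Resolution:** State the extraction with your values, since even bicarbonate has not been shown to recover everything. Propanol is acceptable if it reads as high or higher for your targets. It can also supply gluten from the same extract, at the risk of lower ATI totals. This trial needs only ATIs, so wherever the comparison leaves doubt, choose bicarbonate and apply it to every flour.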